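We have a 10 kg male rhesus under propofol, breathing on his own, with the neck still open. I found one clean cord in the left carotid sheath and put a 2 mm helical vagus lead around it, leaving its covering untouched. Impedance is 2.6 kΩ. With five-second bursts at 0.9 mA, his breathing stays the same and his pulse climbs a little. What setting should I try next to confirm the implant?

The natural move is to add current until the heart slows, but that could just drive the wrong nerve harder. The rhesus sympathetic trunk often hugs the vagus and sometimes fuses with it. A single cord and a climbing pulse suggest you have wrapped both.

Remove the lead and follow about 3 cm of nerve under magnification. Peel away the trunk if it is distinct. If it is merged, make an exception to preserving the epineurium: open it delicately and part the nerves, sparing their fascicles. Replace both contacts and the anchor with the trunk outside every coil.

Your bursts are also too brief, because breathing takes around 15 seconds to respond. Give 30 seconds of biphasic pulses at 30 Hz and 100 µs per phase, resting at least 30 seconds on either side. Work upward from 0.2 mA until 100 × (respiratory rate − baseline) / baseline repeatedly falls below −20, probably near 1 mA. Heart rate should dip only slightly.

Evidence that separation reverses tachycardia is sparse, so confirm it in him before closing.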